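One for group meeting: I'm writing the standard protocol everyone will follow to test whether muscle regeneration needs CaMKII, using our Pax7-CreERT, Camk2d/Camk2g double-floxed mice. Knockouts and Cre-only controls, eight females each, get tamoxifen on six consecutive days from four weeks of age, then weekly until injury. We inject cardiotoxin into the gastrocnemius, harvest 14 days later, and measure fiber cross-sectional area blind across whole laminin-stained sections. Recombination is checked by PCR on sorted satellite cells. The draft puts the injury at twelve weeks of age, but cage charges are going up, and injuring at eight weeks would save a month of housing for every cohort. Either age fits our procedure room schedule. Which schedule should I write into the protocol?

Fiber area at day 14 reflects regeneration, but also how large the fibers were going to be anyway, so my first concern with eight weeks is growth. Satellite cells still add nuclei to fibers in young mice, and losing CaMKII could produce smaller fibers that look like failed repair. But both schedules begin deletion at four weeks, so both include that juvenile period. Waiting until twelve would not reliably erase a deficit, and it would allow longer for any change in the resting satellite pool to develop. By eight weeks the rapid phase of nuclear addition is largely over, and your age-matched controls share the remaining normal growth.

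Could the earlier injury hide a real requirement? Suppose your knockouts regenerate normally. To call CaMKII dispensable, I would need to know that it was absent, yet the only evidence would be a PCR showing that its genes were cut. Kinase made before tamoxifen is invisible to that test, and a resting satellite cell is not dividing to dilute it. At either age, then, I couldn't tell an unnecessary protein from one that was still there.

That exposes a gap, but doesn't tell me whether any protein really lingers, and many would be gone within weeks. It took experiment to find, on evidence that is still limited, that CaMKII is unusually persistent in quiescent satellite cells, lasting three months or more after deletion. Your extra month of cage charges would not buy a dependable knockout.

I would write in neither schedule as drafted. Use the twelve-week injury to drive the cells through division and deplete the kinase, let the muscle regenerate for eight weeks, then reinjure it at twenty weeks and harvest 14 days later, treating controls identically. Include a few spare mice per genotype to take just before reinjury, and proceed only if a western blot of myoblasts from their regenerated muscle confirms protein loss. Measure fiber area at that point too, so that a deficit left by growth or the first repair isn't attributed to the second.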